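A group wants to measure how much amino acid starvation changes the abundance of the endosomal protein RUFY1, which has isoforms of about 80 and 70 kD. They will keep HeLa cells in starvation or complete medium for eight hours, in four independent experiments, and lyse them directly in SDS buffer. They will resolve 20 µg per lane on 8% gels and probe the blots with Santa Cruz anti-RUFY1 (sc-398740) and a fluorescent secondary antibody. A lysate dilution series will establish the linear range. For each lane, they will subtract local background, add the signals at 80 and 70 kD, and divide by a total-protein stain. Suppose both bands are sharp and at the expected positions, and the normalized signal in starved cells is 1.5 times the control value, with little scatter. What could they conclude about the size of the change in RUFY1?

Four experiments with little scatter persuade me that the signal really changes. Direct SDS lysis makes it unlikely that RUFY1 has merely moved into a more extractable pool, and the dilution series deals with saturation. Serum carried over from complete medium could inflate the control's total protein, but it would have to supply a third of that protein to explain this result, and so much albumin would be conspicuous on the stain. Starvation can also reduce protein per cell, so I read the ratio as abundance relative to total protein.

How much of the measured signal belongs to RUFY1? Sharp bands at 80 and 70 kD fit the isoforms, but many proteins run there, and a cross-reacting protein can give an equally sharp, equally linear band. Subtracting local background removes the haze around a band while leaving any unrelated protein within it. A catalogue number does not settle this, and nothing described shows that either band disappears when RUFY1 is removed from these cells.

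This matters especially because they want a magnitude. Suppose half the control signal came from an unrelated protein that stayed constant. The total would rise from 100 to 150 while RUFY1 rose from 50 to 100, so a doubling would be reported as a 50% increase. If starvation instead induced the unrelated protein, RUFY1 might not have risen at all. Either error would reproduce neatly in all four experiments, and adding the bands together would conceal any disagreement between them. I have no grounds to say this antibody does cross-react, but the design could not tell me if it did.

For now, I would conclude only that the combined immunoreactive signal rises 1.5-fold per unit of total protein. Before assigning that number to RUFY1, I would run fed and starved cells depleted of both isoforms, preferably by knockout, beside the ordinary lysates. If both bands vanish in both conditions, I would accept the estimate with good confidence. Otherwise, they should recalculate it from the signal that depends on RUFY1.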